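Dear student,

Anyone engineering cells to express a protein would assume that good clones contain more of it. Yet cells given the clock repressor CRY1 can hold less in total while repressing its targets more strongly, possibly because feedback cuts native production and protective partners. Screening for abundance discards working clones.

Drug hunters meet something similar in FTMap, which scores protein pockets by the simulated probes they attract. A cutoff borrowed from soluble proteins rejects many real regulatory pockets in G protein-coupled receptors, probably because probes are drawn elsewhere or divided among neighbouring spots. Both screens mistake a typical property for a necessary one.

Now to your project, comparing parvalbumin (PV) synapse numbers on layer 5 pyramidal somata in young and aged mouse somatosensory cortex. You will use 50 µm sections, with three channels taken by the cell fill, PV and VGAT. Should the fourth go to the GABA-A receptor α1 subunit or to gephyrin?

Whichever you choose becomes the entrance test. Gephyrin, like protein abundance or probe score, describes the familiar positives, and synapses without it would join the discarded clones and pockets. If ageing reduced the scaffold alone, you could report synapse loss that never occurred.

Choose α1. Roughly 20–35% of inhibitory synapses on these somata can lack detectable gephyrin, and requiring it favours large boutons. Reranking, which helps with pockets, cannot recover an undetected signal, so you need different evidence. Accept PV/VGAT boutons with α1 between them and the soma, setting distance limits against shifted-channel controls. Score gephyrin in a companion series. Because labs report mixed results, check some gephyrin-negative contacts at each age by array tomography.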